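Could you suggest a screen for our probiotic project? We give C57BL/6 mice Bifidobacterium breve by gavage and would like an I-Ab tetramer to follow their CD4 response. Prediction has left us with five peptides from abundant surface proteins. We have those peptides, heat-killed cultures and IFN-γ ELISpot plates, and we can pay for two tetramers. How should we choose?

Immunize with the peptides and save the killed Bifidobacterium for the wells. Injecting whole bacteria probably divides the response among so many epitopes that a useful one can look negative. Peptide priming expands its T cells first, so bacterial recall can reveal whether it is naturally processed.

Use one group per peptide, injecting 100 µg subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, and add an adjuvant-only group. On day 12, plate 500,000 CD4 cells from draining nodes and spleen with 300,000 irradiated naive splenocytes per well. Recall separately with peptide at 25 µg/mL, titrated killed bacteria, medium, irrelevant peptide and ConA. Develop after about 46 hours.

After subtracting medium counts, keep candidates whose peptide and bacterial responses both exceed those of adjuvant-only mice. A large peptide response alone earns no tetramer.

Support for this design comes from one species, so verify each tetramer after gavage. Enriched mesenteric node cells should contain more CD44-high CD4 binders than those from sham-fed mice, with minimal CD8 staining.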